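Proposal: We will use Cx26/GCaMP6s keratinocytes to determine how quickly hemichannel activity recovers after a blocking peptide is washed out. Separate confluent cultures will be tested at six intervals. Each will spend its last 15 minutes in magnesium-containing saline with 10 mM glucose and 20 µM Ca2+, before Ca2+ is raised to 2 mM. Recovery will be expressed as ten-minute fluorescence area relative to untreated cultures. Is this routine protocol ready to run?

Review: The recovery curve relies on a signal that may be produced partly by the channels and partly by the cell's reaction to them. In any such assay, the preparation has to leave that reaction intact. Otherwise it can make the channels more available while making their activity harder to see.

The preparation at issue is the 20 µM incubation. These cells normally follow their brief add-back spike with a prolonged wave, which may represent release from internal stores. Such deprivation can abolish the wave, although the mechanism has not been established. Even untreated cultures would then give a small area. Every time point would be divided by this weak reference, and gradual recovery could be lost in the scatter or mistaken for an absence of lasting block.

I recommend one revision before starting. Set the equilibration to 60 µM Ca2+ for 15 minutes at room temperature, since the concentration should be selected to sustain the wave rather than to maximise opening. Run untreated and fully blocked cultures first. The untreated ones should show a spike within 20 seconds, a wave peaking at 2–3 minutes and a clearly larger area. Once they do, use that buffer at all six intervals.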